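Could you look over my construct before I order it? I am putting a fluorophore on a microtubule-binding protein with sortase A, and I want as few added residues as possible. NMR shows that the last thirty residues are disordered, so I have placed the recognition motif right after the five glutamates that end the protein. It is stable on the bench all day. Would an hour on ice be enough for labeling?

Add one glycine between those glutamates and the motif, and allow about four hours at room temperature. An acidic run directly before the motif can leave ligation slow and incomplete however mobile the tail is. One glycine should let most of your protein react, though probably not in an hour on ice. A ten-residue glycine-serine spacer can finish in roughly half an hour, but your stable protein can afford to wait. These estimates have limited support and assume a large peptide excess, so check half-hourly samples at your actual fluorophore concentration.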